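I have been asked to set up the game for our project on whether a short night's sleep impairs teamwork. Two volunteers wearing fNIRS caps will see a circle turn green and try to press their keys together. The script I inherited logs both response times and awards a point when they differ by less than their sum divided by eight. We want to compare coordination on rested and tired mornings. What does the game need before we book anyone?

Two people simply reacting flat out produce similar times, so my points could reflect alertness without any teamwork. I need a smoothly narrowing margin for fast presses.

For each response time (RT) under 1.6 s, I will use A = (exp(RT) − 1)/2.5, in seconds, and otherwise A = RT. A point requires |RT1 − RT2| < (A1 + A2)/8, with the gap left raw. I will tell volunteers that responding quickly makes the task harder, keeping the formula and breakpoint private.

Results elsewhere are mixed and this may not work here, so I will pilot racing against deliberate coordination.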